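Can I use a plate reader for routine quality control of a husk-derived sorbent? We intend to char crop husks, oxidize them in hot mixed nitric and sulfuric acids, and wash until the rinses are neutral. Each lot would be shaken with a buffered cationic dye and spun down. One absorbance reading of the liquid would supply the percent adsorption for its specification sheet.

First establish that one wavelength measures your dye properly. Harshly oxidized wood char can brown a solution after repeated washing and red-shift some dyes, so anticipate the same from husks and test for it. Brown background makes a lot look worse, while a shifted band makes it look better. No blank can put the band back.

Extract some char with dye-free buffer at your assay dose, time and temperature. Spin it down, verify the pH, and add a known quantity of dye to part of the extract. Scan that and an ordinary assay supernatant, subtract the spectrum of the remaining extract, and lay both over a scan of dye in buffer.

If all measurable bands agree in position and shape and the addition reads correctly, use 100 × (ci − cf)/ci, with ci the starting concentration and cf the blank-corrected final one. That holds even for a tinted extract.

If the pH has moved, fix the buffering and repeat the comparison.

If the bands differ or the addition reads wrongly at the proper pH, chromatography may give you the uptake, provided it passes spike recovery. Keep that lot's percentage off the sheet until you have a validated measurement.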